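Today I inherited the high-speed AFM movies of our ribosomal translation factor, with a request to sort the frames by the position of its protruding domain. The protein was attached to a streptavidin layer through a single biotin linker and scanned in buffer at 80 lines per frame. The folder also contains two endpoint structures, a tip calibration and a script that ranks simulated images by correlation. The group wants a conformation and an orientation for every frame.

A single linker leaves the protein free to wobble, so those 80 lines may record 80 different poses. The script weights every pixel equally and could sacrifice the domain to fit a torn-looking perimeter. Neither the calibration nor a tilt limit removes that problem. I need simulations that move during scanning.

First I will launch molecular dynamics along the transition and group the snapshots, aiming for under 2 Å RMSD within groups and over 3 Å between them. I will keep thousands of snapshots for training.

Next I will render clean targets at our pixel size, varying position, plausible orientation, tip radius from 1 to 3 nm and half-angle from 5° to 30°.

The matching inputs deserve the most care. Every line gets its own Gaussian departure from the starting pose, without accumulation. My initial standard deviations will be 0.9 nm laterally (cap 1.2 nm), 2.5° in tilt (cap 5°) and 5° in-plane (cap 10°), followed by 0–0.3 nm of white noise. I will compare these with our frames and lean toward extra jitter. Data gentler than the training set are handled well, whereas much rougher data could leave about half my labels wrong.

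I will allow a few GPU-days and at least a million min–max-scaled images for a vision transformer with a state classifier and denoising decoder. Its loss will be 100 × mean squared error against the clean target, plus cross-entropy.

Real frames get their backgrounds zeroed before centering, cropping, scaling and classification. Orientation comes last, from fitting the chosen state's central structure to the denoised image.

Because there is little experimental validation, I will test both network and script on line-distorted, held-out trajectories and merge indistinguishable states. On our movies, I will look for preserved shapes, attention on the domain, sensible tilts and populations consistent with independent evidence. High entropy, −Σp ln p over state probabilities, may reveal missing conformations, although distortion across the domain can still produce confident mistakes. Tip-induced deformation and mid-frame conformational changes remain outside the model.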